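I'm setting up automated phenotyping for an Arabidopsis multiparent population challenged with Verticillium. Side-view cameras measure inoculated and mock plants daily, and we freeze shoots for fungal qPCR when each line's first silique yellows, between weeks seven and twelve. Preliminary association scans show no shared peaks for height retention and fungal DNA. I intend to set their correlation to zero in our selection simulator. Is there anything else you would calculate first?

Your harvest stretches over five weeks, so these lines develop at very different speeds. That can connect height retention with fungal load even without shared peaks, whether you measure with cameras or rulers.

Extract days to maturity, D, from the mock images, since infection shifts the schedule. For each line, let H be the inoculated-to-mock ratio of mean final height and C the fungal DNA level. Your starting expectation should be a × b, where a = r(H,D) and b = r(C,D).

If late lines lose more height but contain less fungus, both terms are negative and the product is positive. The camera's best-looking plants would then tend to be the most colonised, a cost your simulator would miss. About 0.3 is plausible, but that figure rests on limited agar-based evidence, and DNA may give a weaker relationship.

Next estimate r(H,C) and use it in place of zero. Bootstrap lines on [r(H,C) − ab] / √[(1 − a²)(1 − b²)] to see what timing leaves unexplained. Keep runs separate, scan for maturity loci too, and retain both selection targets.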